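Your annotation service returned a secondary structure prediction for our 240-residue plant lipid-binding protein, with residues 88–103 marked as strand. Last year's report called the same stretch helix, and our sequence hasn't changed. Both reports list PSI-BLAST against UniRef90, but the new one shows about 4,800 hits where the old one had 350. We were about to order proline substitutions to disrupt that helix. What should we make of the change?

Hold the order for now. My best bet is that the new search drifted into distant or unrelated proteins and blurred the profile. A year of UniRef90 growth is very unlikely to explain fourteen times as many hits, whereas extra iterations, a looser inclusion threshold or changed filtering could. Alternatively, the search found real distant relatives and improved the prediction, or the region was always a close call.

The quickest check is to look up your protein in the AlphaFold Database or run ColabFold. A helix across residues 88–103 with pLDDT above about 80, ideally matching a solved homolog, is good reason to proceed.

To explain the change, compare the reports' settings and per-residue confidence, then inspect the new hits covering that stretch. Unrelated families or short, repetitive matches indicate drift. In that case, rerun with one or two iterations, an inclusion E-value of 0.00001 and low-complexity masking, keeping hits that cover at least 70% of the domain. Even true relatives recruited in later rounds can differ in local structure. Early rounds don't always predict better, so compare the calls round by round. A strand call that appears early, backed by full-length matches, is more credible, while low confidence in both reports means neither should guide your design.

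If you go ahead, choose exposed positions in the middle of the helix and order matching alanine controls. Proline also disrupts strands, so lost activity alone won't establish a helix. Check the mutants' solubility and circular dichroism spectra before interpreting lipid binding.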